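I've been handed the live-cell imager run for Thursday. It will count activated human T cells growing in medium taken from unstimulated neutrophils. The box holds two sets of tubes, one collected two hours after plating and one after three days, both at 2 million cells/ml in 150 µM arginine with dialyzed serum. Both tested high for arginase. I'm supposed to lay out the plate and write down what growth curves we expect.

Each curve will reflect what the neutrophils added to the medium and what they removed before harvest. They release a small stimulatory factor within minutes. Their arginase works through the arginine over days, and only wins after about 48 to 72 hours of conditioning.

So I can't treat these tubes as replicates. I expect the two-hour set to outgrow control with no inhibitor at all, and the three-day set to stall. The enzyme readings tempt me to call both suppressive, but they only show what arginase can do under ideal conditions. I can't count on carried-over enzyme starving the cells in time.

I'll keep the sets separate, measure their arginine, and divide cell counts by the same donor's activated medium control. Extra three-day wells get 1,000 µM arginine. If depletion is masking the stimulant, those should overshoot control.

I'll also request 24-hour and 48-hour harvests, with and without 1 mM nor-NOHA from plating. The timing is only one lab's experience, and I want to see where our curves change direction. Dye dilution can confirm that extra cells mean extra divisions.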